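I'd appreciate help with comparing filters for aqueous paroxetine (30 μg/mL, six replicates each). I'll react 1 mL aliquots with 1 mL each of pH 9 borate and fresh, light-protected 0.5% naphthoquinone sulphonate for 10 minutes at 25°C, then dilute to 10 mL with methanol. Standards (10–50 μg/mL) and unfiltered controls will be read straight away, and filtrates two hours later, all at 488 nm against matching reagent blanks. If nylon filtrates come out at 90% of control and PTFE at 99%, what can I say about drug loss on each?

Let's put the three groups on the board: controls read immediately at 100%, PTFE filtrates read at two hours at 99%, and nylon filtrates read at two hours at 90%. Each filtrate differs from the control in both filtration and waiting time, so we should ask whether the colour changes during the wait. A reagent blank would correct for changes in the reagent's own colour, but not for fading or further formation of the drug product.

Could fading explain the nylon result? We would need a fall of about 10% in two hours. But the PTFE samples have the same chemistry and the same wait, and they are only 1% down. Since filtration should not add drug, that leaves room for only about 1% fading. The shared delay also cancels when we compare the filters directly: 90 divided by 99 puts nylon about 9% below PTFE.

Now we try the other direction. Could the colour keep developing and conceal losses on both filters? If it rose by 5%, PTFE would have to lose about 6% to land at 99%. We can't strictly exclude that, but it requires a near cancellation by coincidence. The reagent is in more than a hundredfold excess, and the methanol dilutes the reaction mixture over threefold, so substantial later development is the less likely explanation. Stable colour and little binding to PTFE account for the readings more simply.

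We can therefore say that nylon removes about 10% of the paroxetine, roughly 3 μg from each millilitre, most likely by adsorption, while PTFE shows negligible loss, with its 1% probably within assay variation. PTFE is the better choice at this concentration and filtered volume. Rereading an unfiltered control at two hours would firm up the absolute recoveries, but the delay does not explain the difference between the filters.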